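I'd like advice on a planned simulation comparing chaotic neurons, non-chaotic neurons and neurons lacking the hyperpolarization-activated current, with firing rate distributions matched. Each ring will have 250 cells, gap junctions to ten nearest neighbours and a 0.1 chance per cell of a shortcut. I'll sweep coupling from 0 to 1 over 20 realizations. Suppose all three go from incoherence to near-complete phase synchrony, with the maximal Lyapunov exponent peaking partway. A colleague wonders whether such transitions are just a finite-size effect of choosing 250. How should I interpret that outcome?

It helps to picture what one of your neurons experiences. It feels its own currents and those from about ten neighbours, occasionally with a distant partner as well. With weak coupling, it keeps its own rhythm and slips past the others. At intermediate coupling, their spikes pull it forward or hold it back without capturing it, so small timing differences can grow. With strong coupling, voltage differences are erased faster than they develop. That naturally produces incoherence, a peak in the Lyapunov exponent and then synchrony, and none of those local interactions depends on there being exactly 250 cells.

Your colleague's concern has some basis, because a small ring can lock when a much longer one would sustain waves or separate domains. However, you have roughly 25 shortcuts, and their number grows in proportion to the ring. A cell would remain about as close to a shortcut in a larger network, and path lengths would grow only slowly. Chance alignment also gives an order parameter of only roughly 1/√250, or 0.06, far from near-complete synchrony. Size could shift the apparent threshold and round the transition, but is unlikely to create it.

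I also wondered whether a cell is still chaotic or non-chaotic when you measure it. Once junction currents flow, it need not retain its isolated behaviour or firing rate. That is the effect you are studying, though, so it does no harm provided the labels and rate matching refer to uncoupled cells.

I would interpret the outcome as showing that, in this model, neither intrinsic chaos nor the hyperpolarization-activated current is required for synchronization, and that intermediate coupling can generate network chaos, given clearly positive peaks. You would need a range of sizes to claim a true phase transition or a size-independent critical coupling, but your comparison at 250 cells stands without that.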